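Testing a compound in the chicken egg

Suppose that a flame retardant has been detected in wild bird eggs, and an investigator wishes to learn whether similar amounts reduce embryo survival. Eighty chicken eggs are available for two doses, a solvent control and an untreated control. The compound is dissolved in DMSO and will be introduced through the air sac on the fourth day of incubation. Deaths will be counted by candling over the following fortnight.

Arrange the bench so that no egg remains upright after dosing. It is tempting to let a tray stand while the liquid absorbs, but a few minutes of this is reported to cost embryos, controls included. The young embryo rides on top of the yolk, and turning the egg sideways probably carries it clear of the solvent.

Candle the eggs, mark their air sacs and allocate them randomly, alternating treatments. Melt the paraffin and prepare labels and solutions beforehand. The concentration in µg/µl is the dose in µg/g times egg mass in grams, divided by 20 µl.

Disinfect and drill a single blunt end, and release 20 µl onto the intact inner membrane. Seal the hole and lay the egg down at once. Only then reach for another. Incubate the eggs on their sides, randomly placed, at 37.5°C and 60% humidity, turning them every six hours.

No controlled comparison underpins this precaution, so rehearse with solvent and untreated eggs, aiming to lose no more than roughly a tenth. Measure plasma or tissue concentrations before declaring any dose inactive.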